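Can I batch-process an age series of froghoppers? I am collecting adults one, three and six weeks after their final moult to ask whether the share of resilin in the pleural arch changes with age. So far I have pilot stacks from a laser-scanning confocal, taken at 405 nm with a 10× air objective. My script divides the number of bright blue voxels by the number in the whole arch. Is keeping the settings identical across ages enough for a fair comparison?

No, because your numerator contains cuticle. At 405 nm the chitinous part of the arch also shines blue, and resilin, whose excitation peaks around 320 nm, does not stand out adequately. If the cuticle thickens or changes brightness with age, your script could report that as a change in resilin. The essential fix is to measure resilin from an Acridine Orange stain. Treat every age group as follows.

1. Digest the muscle from unfixed arches in hyaluronidase and trypsin (0.5 mg/ml, 37°C, five hours), sonicating shortly before the end. Do not substitute collagenase or proteinase K, as they attack resilin.
2. Capture a wide-field ultraviolet image of each arch with DAPI filters. Resilin shows up this way even when the confocal cannot distinguish it.
3. Give the arches a night in Acridine Orange at 0.01 mg/ml, made up in PBS plus 1% Triton X-100. Skip Calcofluor White, which would mask resilin's natural fluorescence.
4. Take them through ethanol into methyl salicylate, after making sure that one trial arch stays stained.
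5. Excite the dye at 488 nm and detect 520–580 nm. Adjust the offset until an unstained arch looks dark there, checking each age. Excite cuticle at 405 nm and detect 410–465 nm.
6. With a 10×/0.45 air lens, step by 2 µm but enter about 3.08 µm in your script, to allow for the mountant's index of 1.54. This cancels in a ratio, but uncorrected volumes come out about a third low.
7. Have the script define resilin from the dye, then cuticle from whatever blue is left. Divide resilin volume by their sum, and see whether any age trend holds at other thresholds.

The evidence for this stain is visual, and it is not specific to resilin, so compare your masks with the ultraviolet images at every age. Expect a large region and a smaller ovoid one, with thin cuticle between them.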